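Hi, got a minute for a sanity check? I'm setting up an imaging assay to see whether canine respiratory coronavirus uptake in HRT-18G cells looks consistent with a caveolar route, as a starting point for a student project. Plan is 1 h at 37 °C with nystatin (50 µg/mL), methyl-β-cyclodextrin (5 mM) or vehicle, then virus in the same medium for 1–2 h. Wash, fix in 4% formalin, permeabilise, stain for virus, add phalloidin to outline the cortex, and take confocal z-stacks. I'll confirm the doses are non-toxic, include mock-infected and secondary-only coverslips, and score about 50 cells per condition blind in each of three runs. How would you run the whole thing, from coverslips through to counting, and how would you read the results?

Both drugs act on cholesterol, so I'd ask whether they could reduce entry without involving caveolae. They could, particularly cyclodextrin, which can also affect clathrin uptake and the viral envelope. That would matter if you were claiming to have identified the route. You're only asking whether uptake is consistent with it, and caveolar entry predicts sensitivity to both, so the design suits your question.

Seed cells on coverslips to reach roughly 70% confluence, pretreat for an hour with matched solvent, and add equal virus with the drugs still present. Use one uptake time throughout, say two hours. Wash three times in cold PBS, fix for 15 minutes, permeabilise in 0.1% Triton X-100 for five minutes and block. Apply primary and secondary antibodies, then phalloidin and DAPI, and mount.

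Collect whole-cell stacks at about 0.3 µm steps with identical settings, choosing fields by actin. Set the threshold from your mock and secondary-only coverslips. On coded images, count puncta inside the cortex separately from those at the surface, checking orthogonal views. Compare run means, so n is three.

If internal counts are unchanged, that argues against a major caveolar contribution, provided the drugs were active. A drop with cyclodextrin alone is weak support. If both drugs reduce internal puncta while virus remains at the surface, report cholesterol-dependent uptake consistent with a caveolar route, which is a sound starting point for the student.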